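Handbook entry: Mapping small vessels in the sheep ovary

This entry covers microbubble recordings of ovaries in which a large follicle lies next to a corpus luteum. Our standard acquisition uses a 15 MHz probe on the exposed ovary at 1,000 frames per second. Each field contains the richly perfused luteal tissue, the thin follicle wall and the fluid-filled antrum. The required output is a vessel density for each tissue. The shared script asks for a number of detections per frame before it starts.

The first two steps matter most, because that number can determine whether the follicle wall appears at all.

1. Reconstruct once with your usual number and once with no limit, keeping all else identical. A limit selects by brightness, so luteal bubbles, clutter and noise can probably fill it before dim wall bubbles qualify. Setting it above the expected bubble count does not guarantee protection.
2. Compare the wall with the avascular antrum. Organized vessels appearing only in the unlimited run indicate a processing loss. Take no densities from this run, because it also accepts false detections.
3. Return to the raw frames and register them by phase correlation to reduce motion.
4. Filter about 800 frames at a time by singular value decomposition, cutting at the curve's first inflection to remove tissue echoes.
5. Add a temporal high-pass near 50 Hz if tissue survives. Axial speeds below v = c × cutoff / (2 × transmit frequency) are suppressed, where c is sound speed. This is roughly 2.5 mm/s, so lower the cutoff for slower wall flow.
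6. Subtract the standard deviation of antral intensity from all intensities to reduce noise. This requires the antrum to represent the background elsewhere.
7. Process positive and negative temporal frequencies separately, which separates bubbles moving in opposite axial directions.
8. Localize with a Gaussian point spread function and no routinely reached limit. Try 3 × 3 pixels first, then other sizes, since sampling affects the choice.
9. Connect positions by optimal assignment and discard tracks shorter than 10 consecutive frames, because noise seldom persists.
10. Confirm a nearly empty antrum, distinct beds and reasonable counts. Record a wall that stays blank as not reconstructed with these settings while you investigate filtering, plane, sensitivity and perfusion.

These starting values rest on limited eye imaging, and the steps have not been validated individually. Vary them on one ovary before processing a batch.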